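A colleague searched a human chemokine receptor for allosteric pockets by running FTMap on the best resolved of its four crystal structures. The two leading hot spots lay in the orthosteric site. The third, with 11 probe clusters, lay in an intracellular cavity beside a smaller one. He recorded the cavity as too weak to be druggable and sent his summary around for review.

Put the intracellular cavity back on the shortlist, because it contains a top-three hot spot. Eleven looks weak only against the 16-cluster standard for soluble proteins, which does not carry over to GPCRs. Potent modulators occupy pockets scoring from about seven to the low teens. Here the orthosteric site has probably absorbed much of the limited probe supply, and the cavity's share is divided between two spots.

For the revision, map all four structures as bare seven-helix domains with complete side chains, using FTSite alongside FTMap. Retain every pocket that comes first, second or third in either program for any structure. Give the others another chance by adding together same-cavity hot spots within about 5 Å and ranking again, although this practice is less well supported. Superimpose the crystallographic ligands and lipids to mark their sites.

Confirm on a related receptor that a retained hot spot lands within 5 Å of a removed, known modulator, and admit lower ranks if it does not. Describe the cavity as a candidate until binding is measured.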